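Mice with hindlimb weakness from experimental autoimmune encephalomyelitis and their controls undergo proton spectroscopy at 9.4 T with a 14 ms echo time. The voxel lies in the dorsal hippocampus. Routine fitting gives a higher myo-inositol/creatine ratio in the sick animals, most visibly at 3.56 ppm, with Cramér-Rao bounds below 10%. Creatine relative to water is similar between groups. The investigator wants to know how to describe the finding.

**1. Check the voxel's location first. What does it imply for the assignment?**

It supports myo-inositol. The assignment becomes doubtful in mouse lumbar grey matter, where abundant glycine overlaps this peak and appears to dominate it. These spectra come from hippocampus, where glycine is low and myo-inositol is the default. The hindlimb weakness reflects disease in the cord, but the cord contributes nothing to this voxel.

**2. Does the analysis need to change?**

No, the routine fit is suitable. Its uncertainty bounds are comfortably inside a limit of about 15%, and stable creatine means that a shrinking denominator does not explain the higher ratio. The investigator can compare the groups as planned and give the difference with its confidence interval. Extra phantoms or scans at longer echo times are unnecessary here.

**3. How should the finding be worded?**

She can write that hippocampal myo-inositol/creatine is increased, consistent with gliosis. As usual, the metabolite is an indirect marker, so a firm statement that astrocytes or microglia have become reactive would rest on histology.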